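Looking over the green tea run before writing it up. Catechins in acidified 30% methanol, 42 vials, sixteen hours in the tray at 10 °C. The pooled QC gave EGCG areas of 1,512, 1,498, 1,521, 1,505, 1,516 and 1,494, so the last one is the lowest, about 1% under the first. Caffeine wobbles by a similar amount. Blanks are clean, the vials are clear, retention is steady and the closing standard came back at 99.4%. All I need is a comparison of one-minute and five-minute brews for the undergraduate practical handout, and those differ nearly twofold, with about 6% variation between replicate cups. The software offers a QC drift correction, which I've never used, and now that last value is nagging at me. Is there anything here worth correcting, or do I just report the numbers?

Just report the numbers, as there is nothing worth correcting. Your QC areas have a relative standard deviation of 0.7% and move up and down without a convincing trend. One of the six had to be lowest, and 1,494 is within ordinary injection scatter. The similar caffeine wobble and 99.4% closing standard agree with that, so drift correction would only fit noise.

For the handout, give the mean, standard deviation and number of cups for each brew time. The nearly twofold difference dwarfs both the analytical and cup variation. You could add, "Pooled QC precision for EGCG was 0.7% RSD (n = 6), and no drift correction was applied."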